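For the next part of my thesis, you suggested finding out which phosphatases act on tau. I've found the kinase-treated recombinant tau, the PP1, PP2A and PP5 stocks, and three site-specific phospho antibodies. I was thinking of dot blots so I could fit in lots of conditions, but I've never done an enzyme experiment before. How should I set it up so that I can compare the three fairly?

I'd run a dilution series of each phosphatase, then a time course, and compare initial rates at each site. A single endpoint can mislead because even a slow enzyme eventually strips the tau. Dot blots suit this well.

- Validate the antibodies first. Spot twofold dilutions of phospho-tau, from about 100 ng down, alongside unphosphorylated tau, and choose a loading near the top of the linear range.
- Use one buffer, such as 50 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT and 1 mM MnCl2, which recombinant PP1 usually needs. Avoid phosphate, and remove leftover ATP by desalting so the kinase can't rephosphorylate your tau.
- Find the working range with 1 µM tau and 0.1, 1, 10 and 100 nM enzyme for 30 minutes at 30 °C.
- Choose a concentration of each that removes about half the signal, then sample at 0, 2, 5, 10, 20 and 40 minutes. Stop samples in cold buffer containing 1 µM microcystin-LR, which inhibits all three.
- Spot 1 to 2 µL in duplicate on nitrocellulose, with one membrane per antibody and another for total tau. Block with BSA in TBS, since milk contains phosphoproteins.
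- Include tau without enzyme, enzyme without tau, and enzyme premixed with inhibitor to prove your stop works.

Normalise to total tau, plot the percentage of starting signal, and divide the slope over the first 20 to 30% of loss by enzyme concentration. Repeat on three days, keeping all three enzymes on the same membrane.

Stocks differ in how much enzyme is active, so check each with DiFMUP or pNPP, though their intrinsic rates on these differ too. Your fairest comparison is each enzyme's preference among the sites. Check which forms you have, because full-length PP5 is autoinhibited and PP2A's B55 subunit greatly increases activity on tau.

If an antibody gives high background on dots, switch to Westerns for that site.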